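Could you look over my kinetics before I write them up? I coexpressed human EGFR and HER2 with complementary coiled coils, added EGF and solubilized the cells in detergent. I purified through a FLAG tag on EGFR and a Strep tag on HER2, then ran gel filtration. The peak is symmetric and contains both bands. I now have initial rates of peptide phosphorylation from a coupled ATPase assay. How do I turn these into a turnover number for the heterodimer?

First measure how much of that peak is heterodimer. EGF drives EGFR to pair with itself much more strongly than with HER2, and homodimers can make up about half of a pool even after your purification. They can coelute with heterodimers, and the mixture still gives both bands. Evidence for that proportion is thin and limited to kinase-deleted receptors, so you need your own value.

1. Put different fluorescent tags on the receptors. Run fluorescence-detection gel filtration with and without EGF and the coils. Be suspicious if EGFR self-associates readily but binds HER2 only when tethered.

2. Most importantly, measure the EGFR:HER2 molar ratio, R, in the pool you assayed, using quantitative mass spectrometry or calibrated fluorescence. If only these two dimers are present, the heterodimer fraction is f = 2/(R + 1). Check whether R drifts across the peak.

3. Cross-check by cryo-EM, counting both species before discarding classes. Look for heterodimer ectodomains tilted against the micelle and homodimers standing upright. The counts are approximate.

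4. Replace EGFR's dimerization arm, precursor residues 266–281, with a flexible linker. This disrupts homodimers while sparing HER2 binding and phosphorylation. Replace HER2's arm, 270–285, as a negative control. Neither variant is validated for purification or kinetics, so remeasure R.

5. Assay EGFR homodimers under matched conditions to obtain k_homo. With k_obs as your turnover per total dimer, calculate k_hetero = [k_obs − (1 − f) × k_homo]/f. Propagate the error in f. This mass balance assumes independent contributions and is untested here, so compare it with the EGFR arm variant.

At f = 0.5, the true rate could be anywhere from zero to twice your measurement. For now, report the preparation's activity with the homodimer contribution undetermined. Even the corrected number will describe only tethered complexes in detergent.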